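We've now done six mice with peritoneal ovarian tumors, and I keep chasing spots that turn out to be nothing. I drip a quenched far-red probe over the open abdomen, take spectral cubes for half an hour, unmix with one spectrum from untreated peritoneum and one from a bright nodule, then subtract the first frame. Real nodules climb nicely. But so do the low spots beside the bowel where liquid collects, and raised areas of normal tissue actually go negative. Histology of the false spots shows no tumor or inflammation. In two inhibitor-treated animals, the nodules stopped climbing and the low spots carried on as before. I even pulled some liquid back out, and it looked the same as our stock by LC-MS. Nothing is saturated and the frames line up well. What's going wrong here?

Most likely, your unmixing is counting intact probe as cleaved probe. Quenching is never complete, so a deep pool can glow appreciably. Your library has no spectrum for it, so the fit assigns it to the nodule component. As liquid drains from high to low areas, subtracting the first frame makes ridges negative and hollows positive. The inhibitor and LC-MS results both support this, and suggest the nodule signal is real cleavage.

The quickest check is to image stock probe at several depths in enzyme-free black wells and run your usual analysis. Apparent activation that grows with depth confirms the problem.

For the next attempt:

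1. Rebuild the library with untreated tissue, the bare stage, intact probe and cleaved probe, all at matched camera settings. The two probe spectra can be shifted enough to separate. Record intact probe immediately after applying it to skin or another tissue that does not activate it, and compare with stock in a tube. Take the cleaved spectrum from a well-drained nodule at peak activation, which captures binding and optical effects that a digest may miss. Subtract the matching autofluorescence from both.

2. Reprocess your six mice before using more. Unmix each raw cube with nonnegative weights, then follow the change in the cleaved component. The pools should move into the intact channel and their fit residuals should shrink, while nodules keep climbing.

3. Reduce pooling. Apply the smallest volume that covers the surface, allow about five minutes of contact, and wick the recesses. Take your baseline before adding probe, since activation can start quickly. Keep the animal level and the tissue moist.

4. Set your positive threshold from normal tissue and the inhibitor animals, including their low spots, then test it against histology in new mice.

Your probe may not have a usable shift, so check that the two peak-normalized spectra differ by more than replicates do. If they are nearly identical, or their weights fluctuate erratically against each other, unmixing cannot separate them. In that case, mix in a spectrally distinct, always-on reference dye and follow the ratio, which should stay roughly flat as a pool deepens and rise with cleavage. The simplest fallback is a gentle warm saline rinse and aspiration before the final image, provided the cleaved dye stays in the nodules. Rinsing can remove real signal too, so analyze washed images separately. Meanwhile, wick and reimage any doubtful spot before cutting it out.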